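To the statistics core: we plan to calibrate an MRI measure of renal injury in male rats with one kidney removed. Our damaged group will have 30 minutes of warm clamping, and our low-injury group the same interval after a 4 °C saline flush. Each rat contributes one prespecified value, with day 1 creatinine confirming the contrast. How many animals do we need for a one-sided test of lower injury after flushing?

Repeated measurements often inflate a sample size on paper, but one value per rat removes that concern.

Your calculation does take the direction of an effect for granted, for a treatment that changes more than its label suggests. Cooling by washout also changes the medium around energy-starved cells, and the net effect can have either sign. No number of animals lets a one-sided test detect the opposite one.

Here, unbuffered saline takes over from blood, probably causing swelling as sodium pumps stop. Your low-injury group could be the sicker one, and a working MRI measure would seem to fail.

Warm clamping for 30 minutes is mild in this model, and cold saline can give higher creatinine and necrosis lasting through day 5. Using it at 15 °C is about as harmful. If you need a flush, use a preservation solution such as histidine-tryptophan-ketoglutarate at 4 °C, where it works best. It causes less injury than saline, though it isn't known to beat clamping alone.

Laboratories differ on this, so check with a pilot of shams, clamping with and without vessel repair, and both fluids. Estimate the day 1 creatinine difference, d, and standard deviation, s, for your chosen pair. For 80% power at a two-sided α of 0.05, allow about 16(s/d)² + 1 rats per group, plus losses, and repeat the calculation for the MRI value.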